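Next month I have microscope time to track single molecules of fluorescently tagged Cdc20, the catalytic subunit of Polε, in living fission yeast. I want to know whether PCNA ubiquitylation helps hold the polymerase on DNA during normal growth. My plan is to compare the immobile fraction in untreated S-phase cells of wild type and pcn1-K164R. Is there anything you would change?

I would cross the tag into rad18Δ and rad18Δ K164R as well. Bound Polε falls in K164R but holds up when the ubiquitin ligase Rad18 is deleted, so your pair would overstate what Rad18-dependent ubiquitylation does. It may be that arginine at that position simply makes a poorer clamp. Because labs report different outcomes, verify the pattern on your microscope.

Image all four strains at comparable stages of S phase, with identical settings and independent cultures. Attribute to Rad18-dependent PCNA ubiquitylation only the decrease common to both single mutants, and require that the double be no lower than K164R.

If K164R and the double sit together below rad18Δ, use the rad18Δ result and leave the extra decrease unassigned. If all three fall equally, comfortably above your detection floor, K164R can represent them in this assay. If none falls, look at DNA-bound PCNA, single-stranded gaps or late-region timing, all of which change without Rad18.

Begin the crosses this week, and treat rad18Δ as your principal test strain.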